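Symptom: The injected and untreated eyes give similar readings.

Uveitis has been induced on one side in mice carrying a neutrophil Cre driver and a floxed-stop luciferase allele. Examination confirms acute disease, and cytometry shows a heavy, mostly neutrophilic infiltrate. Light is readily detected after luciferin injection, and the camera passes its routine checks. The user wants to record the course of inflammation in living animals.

Likely cause: S100A8-Cre can miss even heavy neutrophil influx in live imaging, possibly because nearby skin outshines the eye.

Check: Image excised globes cleared of surrounding tissue. Contrast that appears only now suggests masking.

Remedy: Change to LysM-Cre, and establish the neutrophil fraction by cytometry. Because background fluctuates, report (inflamed eye flux − fellow eye flux) / head fur flux from each session. Support for this substitution is limited, so verify that live scores rise above baseline and sham levels before expanding the colony.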